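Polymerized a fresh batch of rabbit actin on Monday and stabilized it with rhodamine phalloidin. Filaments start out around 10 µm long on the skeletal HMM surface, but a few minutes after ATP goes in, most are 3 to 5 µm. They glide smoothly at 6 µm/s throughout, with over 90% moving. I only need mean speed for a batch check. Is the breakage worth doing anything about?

No. Motors normally break filaments as they pull on them, and speed is essentially independent of length at 3 to 5 µm on a well-coated surface. Smooth gliding at 6 µm/s with over 90% moving is a healthy result for skeletal HMM.

Average 20 to 30 filaments across a few fields and compare with your previous batch at the same temperature, since a degree or two noticeably shifts speed. If a later experiment needs longer filaments, record straight after adding ATP or lower the HMM density a little.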